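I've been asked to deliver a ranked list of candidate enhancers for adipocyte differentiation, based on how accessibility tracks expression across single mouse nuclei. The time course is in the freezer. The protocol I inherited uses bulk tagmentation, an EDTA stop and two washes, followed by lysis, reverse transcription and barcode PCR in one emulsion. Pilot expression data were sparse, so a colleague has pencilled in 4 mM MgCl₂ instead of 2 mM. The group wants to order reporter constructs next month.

My ranking needs both halves of the assay, and that pencilled change helps only one. More magnesium should recover more RNA, but it also tends to pull down the ATAC fraction of reads in peaks (FRiP). Weak enhancers would get fewer informative reads, and their correlations with genes could fade.

I can't count on the stop and washes. The likely trouble is carried-over Tn5 waking up in magnesium and cutting freshly released DNA, plus spare adapters priming junk. I need to settle the chemistry before thawing the series.

First, I'll keep 4 mM and put two things in the master mix before making droplets. One is a decoy duplex that our primers can't amplify, at 1 µM, to mop up Tn5. The other is an oligo complementary to the Tn5 adapter, at 0.5 µM, with its 3′ end blocked against extension. Those are droplet concentrations, so I must allow for dilution by the other streams.

Second, I'll reverse-transcribe for 90 minutes at 42°C and fill the gaps ahead of any denaturation. I'll leave the nucleotides alone, since changing them would shift free magnesium.

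Third, I'll split a spare preparation into five: 2 mM, bare 4 mM, and 4 mM plus decoy, blocker or both. At equal depth, I want FRiP close to the first and UMIs per nucleus like the second. The mechanism isn't proven, nor is any synergy, and adipocytes may behave differently. If I miss the target or the blocker hampers barcoding, I'll retitrate.

Fourth, I'll tally and discard reads from the wrong modality using the constant sequence following the barcode, and look for splice junctions among ATAC fragments. Clean results there won't rule out genomic background, so FRiP still decides.

Then I can run every time point with one mix, correlate peaks with nearby genes and choose the reporters.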